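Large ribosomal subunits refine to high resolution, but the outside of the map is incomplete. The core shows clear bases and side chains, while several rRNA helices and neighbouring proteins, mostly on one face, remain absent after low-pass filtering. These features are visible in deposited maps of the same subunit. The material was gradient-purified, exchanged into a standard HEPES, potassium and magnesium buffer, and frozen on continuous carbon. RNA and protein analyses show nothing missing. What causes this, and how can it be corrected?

Loss on one face suggests damage at a surface, and I'd first suspect that the buffer exchange removed protective sucrose. Particles on carbon can still touch the air–water interface. The helices and their proteins stay attached but adopt many positions, so they average away while the core and gels look normal.

Keep about 12% sucrose during concentration, avoid gel filtration or washing into sucrose-free buffer, and dilute to about 1.2% just before plunging. These are starting points for human 60S and may not transfer to other species, so screen either side, watching contrast. You can also try slightly thicker ice, gentler glow discharge or graphene oxide.

The second candidate is local rRNA unfolding because dissociation strips stabilising magnesium and polyamines. The intersubunit face is especially vulnerable. Use the mildest dissociation that works, keep it brief and avoid EDTA. Then, retaining sucrose, exchange into about 100 mM potassium, 10 mM magnesium and 0.5 mM spermidine, starting nearer 5–7.5 mM magnesium for eukaryotic subunits. Warm for 10–15 minutes at 37 °C, or 30 °C for yeast, since refolding is slow on ice, and spin out aggregates before freezing. Crosslinking with 0.05% glutaraldehyde for 10 minutes on ice, quenched with Tris, can also help, but do it after refolding.

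The third is ordinary mobility, especially of the stalks, A-site finger, helix 69 and any expansion segments. Check whether the deposited maps show free subunits, because a partner subunit or bound factor can hold these still, but test sucrose before settling on this explanation.

Start with the existing data. Run 3D classification without alignment, using a generous soft mask over the missing region, and compare orientations and ice thickness between classes. Disorder that tracks either suggests surface damage, especially if the missing face consistently points towards a surface, while disorder independent of both points to the sample. Then freeze the current material, a fresh prep kept in sucrose and refolded material on identical grids. Around 20,000–30,000 particles each should suffice, as helices are obvious at 6–8 Å. Compare at equal particle numbers and filtering. Recovered density points to a preparation artefact.

If neither treatment helps, reassociate with small subunits, or image undissociated ribosomes and refine on the large subunit. Density returning on reassociation shows that the disorder was reversible.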